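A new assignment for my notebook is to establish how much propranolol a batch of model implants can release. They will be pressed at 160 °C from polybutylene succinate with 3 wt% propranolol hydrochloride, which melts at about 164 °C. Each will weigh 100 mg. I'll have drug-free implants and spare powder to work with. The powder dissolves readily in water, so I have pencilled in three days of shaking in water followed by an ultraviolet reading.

This is an amine salt processed close to its melting point, which reminds me of octenidine dihydrochloride. That salt also dissolves in water as bought. Yet once printed at 210–220 °C in 9:1 polylactic acid:polyethylene oxide, almost none comes out in water, while nearly all comes out within three days in 2 wt% Tween 20, a surfactant. I don't know that propranolol in my polymer does the same. If it does, I'd report far too little releasable drug, so I'll compare liquids before committing.

First, I'll dissolve 20 g of Tween 20 in 980 g of water. My other liquids will be water and, to represent use, phosphate-buffered saline.

Next, I'll weigh matched implants and shake each in 20 mL of one liquid at 37 °C for 72 hours. Drug-free implants will get the same treatment to provide blanks.

Then I'll measure propranolol near its absorbance peak at 290 nm, with standards in every liquid. The released fraction is concentration × volume / load, and my load is 3 mg per 100 mg implant. Any drug taken out in earlier samples must be added back.

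These readings will pick a liquid without explaining any difference. To claim sink conditions, meaning enough liquid that solubility doesn't restrict release, I must also heat some powder as the press would and measure its solubility in each liquid at 37 °C. The requirement is volume ≥ 3 × load / solubility, so 20 mL needs at least 0.45 mg/mL. Below that, I'll try a larger volume first. Above it, persistently low release would turn my attention to the polymer.

The saline result gets reported regardless. If water and Tween both release poorly, I'll extract the spent implants to separate retained drug from lost drug. If both release well, I'll stay with water. If Tween alone does, I'll adopt it for releasable drug.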